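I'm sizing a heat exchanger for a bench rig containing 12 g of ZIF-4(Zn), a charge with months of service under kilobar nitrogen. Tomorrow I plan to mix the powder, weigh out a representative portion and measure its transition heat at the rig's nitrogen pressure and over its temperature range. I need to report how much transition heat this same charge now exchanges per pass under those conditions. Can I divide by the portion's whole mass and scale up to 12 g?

Yes. Nitrogen runs at these pressures lastingly weaken the transition and, when prolonged, leave inactive dense polymorph. That would matter if you borrowed a fresh-powder heat or wanted a value per gram of transforming framework. You want the whole charge's present output, and tomorrow's measurement includes its inactive material in the right proportion. Dividing by an active fraction would overstate that output.

Subtract the baseline, integrate the peak and divide the heat by the portion's total mass. Multiply by 12 g and report that figure with the date, pressure and scan direction.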